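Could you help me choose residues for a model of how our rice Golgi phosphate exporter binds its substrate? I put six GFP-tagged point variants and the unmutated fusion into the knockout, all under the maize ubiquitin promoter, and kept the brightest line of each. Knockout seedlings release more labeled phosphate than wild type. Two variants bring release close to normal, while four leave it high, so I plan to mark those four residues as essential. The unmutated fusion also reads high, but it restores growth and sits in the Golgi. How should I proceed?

Hold off on assigning residues, because your unmutated control shows that high release may not mean lost activity. A heavily expressed Golgi exporter can lose as much phosphate as the knockout, probably through a faint plasma membrane pool, even while rescuing growth. Your ranking could even be backwards: the four might be fully active, and the two might be weakened or less abundant.

1. Rebuild the unmutated fusion and all six variants under the native promoter in the knockout. Keep at least two independent lines each, chosen for transcript levels near wild type. This step matters most.

2. Assay them together with wild type, the knockout and your existing lines. Load with tracer for about two hours, wash cold, and follow release into medium containing unlabeled phosphate. Divide medium counts by medium plus tissue counts.

3. Confirm that the unmutated native-promoter fusion restores normal efflux. Until it does, you cannot interpret a variant's failure.

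4. Measure sulfate release in the same lines. If that rises too, investigate general leakage.

5. Image old and new lines at identical settings with a cell outline stain. Search for weak surface fluorescence, and confirm that each variant accumulates in the Golgi.

6. Compare 100 micromolar brefeldin A with its solvent control. It should suppress the knockout's secretory excess. Surface export ought to be less sensitive, but that is untested and the drug disrupts other trafficking, so treat this as supporting evidence.

7. Separately, overexpress the unmutated fusion in wild-type leaves against empty vector. A rise there cannot be failed rescue. Check this directly, since not all Golgi transporters do it and the expression threshold is unknown.

Take a residue forward only if its variant is normally expressed, reaches the Golgi and still fails to restore efflux in the native-promoter lines. That identifies residues needed for function. Showing that they bind phosphate will take further evidence.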